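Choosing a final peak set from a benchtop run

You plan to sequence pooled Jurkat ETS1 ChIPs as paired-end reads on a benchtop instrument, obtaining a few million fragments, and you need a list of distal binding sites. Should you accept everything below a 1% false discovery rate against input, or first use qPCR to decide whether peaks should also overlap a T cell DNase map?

Recommended action: Take the second option. In shallow data like these, roughly a quarter of significant peaks miss the map. They are overwhelmingly distal and usually fail validation.

Check: Using two new ChIPs, assay about ten distal peaks outside the map and ten inside. Match their scores, since a higher threshold might work equally well. Require twofold input-normalized enrichment over two negative regions' mean.

Resolution: Raise the threshold if score governs passing in both sets. Replace the map if outside sites often pass regardless of score. Require overlap if only inside sites pass.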